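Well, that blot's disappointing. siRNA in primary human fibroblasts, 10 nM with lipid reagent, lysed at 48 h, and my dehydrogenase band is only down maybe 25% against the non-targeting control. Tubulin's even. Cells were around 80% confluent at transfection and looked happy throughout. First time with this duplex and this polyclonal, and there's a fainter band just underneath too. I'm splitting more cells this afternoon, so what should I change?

My bet is that 48 hours is too early, since many dehydrogenases are long-lived. Plate for 30 to 50% confluence at transfection so that division dilutes the old protein, and lyse at 72, 96 and 120 hours, retransfecting the last set on day three.

Take an extra well for qPCR at 48 hours. If the mRNA is down 80% or so, the duplex works. If not, it's delivery or the duplex, so also run 25 nM, a proven positive control siRNA and, if available, two more duplexes.

Watch that lower band too. If the mRNA drops and only the faint band fades, that may be your protein and the main one a cross-reaction. Run the gel longer and check both against the expected size.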